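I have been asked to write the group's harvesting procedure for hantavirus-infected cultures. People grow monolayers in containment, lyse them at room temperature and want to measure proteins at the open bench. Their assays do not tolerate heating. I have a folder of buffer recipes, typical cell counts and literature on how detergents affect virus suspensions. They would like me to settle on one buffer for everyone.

My instinct is to pick the strongest denaturant, but that ranking says little about infectivity in a cell lysate. Unheated 1% SDS works well on free hantavirus and can still leave monolayers infectious after half an hour. The suspension literature therefore cannot decide this.

I will nominate 0.5% NP-40 for 30 minutes, with no swapping for Triton. Support for it is limited, so the procedure must rest on our own infected cells, in the full recipe, at the most crowded harvest and lowest volume anyone uses.

I need to dilute and ultrafilter replicate lysates twice at 100 kDa, then give the retained material at least 7–9 days on fresh cells, ideally passaging onward. Since hantaviruses barely damage cultures, I will read the supernatants by immunostained plaque assay.

A blank means something only if I recover virus from two controls: identically processed saline-treated infected cells, and processed uninfected lysate given a small virus spike. Any growth from a treated replicate disqualifies the recipe. Everything stays inside until it passes and our biosafety officer signs.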